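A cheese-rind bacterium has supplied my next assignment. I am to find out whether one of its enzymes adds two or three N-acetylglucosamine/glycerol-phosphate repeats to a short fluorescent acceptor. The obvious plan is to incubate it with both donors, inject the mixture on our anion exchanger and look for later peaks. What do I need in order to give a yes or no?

I need a gel too. With Cps7D's galactose/glycerol-phosphate repeats on CarboPac PA100, the sugar moves short acceptors earlier and glycerol-phosphate moves them later, so several repeats barely shift the peak. For my repeat this is unsettled, which makes an unmoved peak inconclusive. I'll run 25% PAGE with Alcian blue/silver staining, beside unreacted acceptor and a no-acceptor reaction, since polymer made from scratch also stains. Acceptor-dependent products will mean yes. Without them, I'll try each donor alone and look for an HPLC shift before answering no.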